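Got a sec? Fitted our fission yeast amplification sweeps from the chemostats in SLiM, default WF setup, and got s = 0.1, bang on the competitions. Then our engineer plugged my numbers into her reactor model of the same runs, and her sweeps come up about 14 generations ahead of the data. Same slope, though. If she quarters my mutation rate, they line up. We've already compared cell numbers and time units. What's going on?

My bet is that your rate is too high. At s near 0.1, WF fits to chemostat sweeps can recover s but inflate the rate roughly fourfold. WF omits overlapping generations, nutrient-dependent growth and start-up, and the rate absorbs the timing error: ln(4)/0.1 is your 14 generations. Competitions support only s.

To check, have her simulate known rates near yours, with stochastic births and washout at the real population size, and fit those in SLiM. If they come back high, refit with her model or divide your rate by that ratio.

If her current model is deterministic, it could also run early, because fractional mutants grow immediately while SLiM waits for one that survives drift. Suspect that if population size times mutation rate, as actually simulated, is around one or less. Raising SLiM's population a hundredfold at the same rate should then close the gap.

Otherwise, turn selection off and compare mutant accumulation, checking SLiM's diploid default and whether rates are per division or per daughter.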